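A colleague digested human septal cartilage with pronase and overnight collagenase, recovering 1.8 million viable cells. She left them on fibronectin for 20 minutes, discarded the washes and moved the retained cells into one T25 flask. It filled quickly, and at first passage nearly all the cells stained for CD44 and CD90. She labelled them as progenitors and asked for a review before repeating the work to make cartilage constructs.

The tissue is septal, so about half the cells probably attached, far above the 10% expected from joints or a 1% progenitor frequency. Crowding could explain her full flask. Multiplying input by 0.55 predicts about one million cells, and she should allow for 70%, or 1.26 million. At 5,000 cells/cm², that means having four T75 flasks ready.

Her label is also unsupported. CD44 and CD90 rise in culture regardless of selection, and attached cells have shown no advantage over unsorted cells in growth or matrix.

Next time she should reserve some unsorted digest, pool the supernatant and washes, and subtract their count from the input, confirming attachment by microscopy. She should stain before and after culture, then compare attached, unattached and unsorted cells at one passage for growth and three-dimensional matrix. Collagens I and II and bone, fat and cartilage differentiation belong in that comparison, because findings conflict on collagen expression and on the potency of unattached cells.

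Evidence is limited and laboratories disagree, so she should check several donors. Meanwhile, unsorted cells are reasonable for her constructs.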